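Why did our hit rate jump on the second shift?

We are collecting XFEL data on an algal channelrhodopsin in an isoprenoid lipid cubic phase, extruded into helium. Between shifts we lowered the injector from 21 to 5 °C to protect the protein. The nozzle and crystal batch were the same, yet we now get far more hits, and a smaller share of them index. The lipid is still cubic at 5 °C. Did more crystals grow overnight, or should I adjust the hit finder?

Look at the stream first, because the nozzle does not fix its width. Cold cubic phase can stiffen, emerge wider and form lumps under the pulses instead of breaking off. The longer beam path can roughly double hits. More shots then contain several crystals, so a smaller share index, although total indexed frames rise.

Compare diameters at both temperatures with the beam on. For hit fraction H, expect about −(1 − H)ln(1 − H)/H of hits to be single crystals. Evidence for this explanation is limited, so check your unindexed images for overlapping lattices.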